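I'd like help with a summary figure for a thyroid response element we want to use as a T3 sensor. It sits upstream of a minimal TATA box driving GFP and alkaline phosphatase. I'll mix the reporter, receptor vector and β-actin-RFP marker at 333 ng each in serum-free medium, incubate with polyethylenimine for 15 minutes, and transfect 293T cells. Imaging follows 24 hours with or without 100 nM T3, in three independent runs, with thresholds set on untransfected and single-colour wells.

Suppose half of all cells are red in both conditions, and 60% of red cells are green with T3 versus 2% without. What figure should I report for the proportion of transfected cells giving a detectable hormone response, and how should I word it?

Polyethylenimine condenses DNA into particles that each carry multiple plasmids, and a transfected cell takes up many particles. Because you mix equal amounts of the three plasmids before adding it, they largely travel together. Red cells that missed the reporter could in principle be counted as nonresponders, but with this mixture in 293T cells they should be a small minority, equally common with and without hormone. RFP is therefore a sound denominator.

Report 60% of transfected cells as GFP-positive with T3, against 2% without, which is a hormone-dependent increase of 58 percentage points. The corresponding 30% of all cells would mix sensor performance with transfection efficiency.

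You could write: "After 24 hours with 100 nM T3, 60% of transfected (RFP-positive) 293T cells expressed detectable GFP, compared with 2% without hormone (mean of three independent transfections). Thresholds were set using untransfected and single-colour controls." Plot each run as a pair of points, and give the standard deviation across the three runs.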